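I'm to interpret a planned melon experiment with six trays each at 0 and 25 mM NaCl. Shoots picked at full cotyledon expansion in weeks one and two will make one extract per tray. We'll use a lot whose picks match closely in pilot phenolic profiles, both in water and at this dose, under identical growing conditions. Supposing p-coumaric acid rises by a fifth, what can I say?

Two groups will share one measurement, so a modest rise might be a big one diluted. Rubber-hand questionnaires can suffer this way, when steady touch ratings mask a fall in feeling that the hand is one's own. Early and late melon sprouts can likewise respond unequally, and if their compositions differ, changing their proportions can fake a response.

Both problems require chemically different cohorts, though, and ours match under both treatments. Mixing equal concentrations in any proportion returns the same concentration.

I'll keep one extract per tray. Provided the confidence interval across trays excludes zero, I'll report that this dose raises p-coumaric acid by about a fifth in this lot.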